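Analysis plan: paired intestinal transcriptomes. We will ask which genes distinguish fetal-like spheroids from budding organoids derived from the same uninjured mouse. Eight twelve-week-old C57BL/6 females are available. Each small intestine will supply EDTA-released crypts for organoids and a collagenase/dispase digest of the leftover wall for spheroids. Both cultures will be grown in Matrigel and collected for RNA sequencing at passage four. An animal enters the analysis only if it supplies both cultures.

The number of complete pairs depends chiefly on how the digest is seeded. Embedding it like crypts would lose roughly two-thirds of pairs, a loss easily misread as biological variation.

We will therefore spread washed digest cells in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium over 150–200 µL set Matrigel per well of a 24-well plate. After one hour of attachment at 37°C, we will remove the liquid, overlay 100–150 µL Matrigel, let it set, and add 500 µL ENR with 10 µM Y-27632. Basal medium replaces ENR at 48 hours. Crypts and all later passages go into ordinary domes.

We expect most or all mice to contribute. Because that expectation rests on one laboratory's experience, the first two digests will be split between this format and domes. Any failure will prompt a review of attachment before mice are added.

Before sequencing, spheroids must grow without mesenchyme or added growth factors. Expression will be modeled as mouse plus culture type, recognizing that differences may reflect lineage, cell state or medium.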